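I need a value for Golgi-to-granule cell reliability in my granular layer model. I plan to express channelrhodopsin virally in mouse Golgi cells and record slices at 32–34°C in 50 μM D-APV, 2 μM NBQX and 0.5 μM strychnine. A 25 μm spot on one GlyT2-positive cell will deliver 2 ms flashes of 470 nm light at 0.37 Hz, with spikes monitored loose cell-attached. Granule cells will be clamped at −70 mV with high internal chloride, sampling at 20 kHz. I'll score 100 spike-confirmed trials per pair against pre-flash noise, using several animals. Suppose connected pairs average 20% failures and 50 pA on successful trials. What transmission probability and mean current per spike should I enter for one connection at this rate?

The chain begins with a flash and a Golgi spike. Because only spike-confirmed trials are scored, failed stimulation cannot be counted as failed transmission. Excitation could nevertheless reach another Golgi cell through gap junctions, or light could recruit a passing axon, producing an apparent connection. Electrical coupling strongly attenuates brief spikes and preferentially passes the slower afterhyperpolarization, so a neighbour is unlikely to fire on 80% of trials with tight timing. The small spot limits direct recruitment of other cells. Short, consistent latencies from the recorded spike, and no responses when that spike fails, would support the assignment.

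Next, released GABA must produce a detectable current. The antagonists suppress glutamatergic relays and glycine receptors while largely sparing GABA-A receptors, and the 2.7 seconds between flashes should leave little short-term depression. Small events could be lost in noise and scored as failures, but granule cells are electrically compact, typically with only a few picoamperes of noise. Against 50 pA successes sampled at 20 kHz, missed events should be a minor share of the failures.

Finally, the receptor conductance becomes a current through the imposed chloride gradient. High internal chloride changes its size and potentially its direction relative to an intact cell, so the amplitude must stay attached to its driving force when entered into the model.

The values to enter are a transmission probability of 0.8 and a mean peak current of 0.8 × 50 = 40 pA per spike, inward at −70 mV under these recording conditions. A stochastic model should use 0.8 with 50 pA per success, while a deterministic one should use 40 pA without applying failures again. If chloride reverses near 0 mV, these correspond to roughly 0.7 nS per success and 0.57 nS per spike, to be combined with the model's physiological reversal potential. The probability describes the whole connection at 0.37 Hz, rather than an individual release site.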